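Whom does an average describe?

People trained on a sequence of key presses slow down when it changes, but begin adjusting within a few repeats. Their mean over the entire new block probably makes a sharp, early disruption look modest and prolonged.

In a plant given a virus resistance gene, yellowing may nearly disappear while leaf curling persists. One overall severity grade reports a slightly healthier plant, although one symptom has improved greatly and the other hardly at all.

Each figure spreads a local effect across the whole.

Exercise.

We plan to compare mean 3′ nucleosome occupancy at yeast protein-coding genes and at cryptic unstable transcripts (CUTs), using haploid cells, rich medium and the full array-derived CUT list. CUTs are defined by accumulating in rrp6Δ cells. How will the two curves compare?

Solution. One curve will represent a list whose members may differ, so a weak feature could be a stronger one confined to a few. Such entries would be the early trials, or the yellowing, and the remainder would dilute them.

Expect 3′ depletion at genes and a mild dip at CUTs, suggesting a weaker version of the same architecture. In this catalogue, however, the dip belongs mainly to the unconfirmed fifth, probably because some are really stable RNAs.

Recheck each entry's accumulation before comparing classes. Use matched, replicated, strand-specific RNA-seq, accepting a sustained rise of around twofold in rrp6Δ. Plot confirmed and unconfirmed entries separately beside the genes, and let only the confirmed curve represent CUTs.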